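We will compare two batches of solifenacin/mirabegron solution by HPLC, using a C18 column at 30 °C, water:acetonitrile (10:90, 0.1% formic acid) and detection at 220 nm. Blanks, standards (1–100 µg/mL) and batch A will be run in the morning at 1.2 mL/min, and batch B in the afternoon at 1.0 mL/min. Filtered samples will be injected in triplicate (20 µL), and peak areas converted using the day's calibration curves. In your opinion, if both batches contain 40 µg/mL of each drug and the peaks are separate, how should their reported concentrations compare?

Converting peak area to concentration relies on the sample passing through the detector just as the standards did. Both batches are simple solutions of the same drugs, within the calibrated range and with separate peaks, so the material itself suits the method. Ordinary drift between morning and afternoon should be roughly a percent or two.

The flow rate, however, differs for batch B. A UV detector responds to the concentration in its cell and does not consume the analyte, so a band that moves through more slowly absorbs light for longer. Area, measured as absorbance multiplied by time, is therefore proportional to the injected amount divided by the flow rate. Dropping from 1.2 to 1.0 mL/min increases it by a factor of 1.2, far beyond normal injection error. The morning curves cannot correct for this, and the triplicates will agree closely despite the bias.

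Batch A should report about 40 µg/mL of each drug and batch B about 48 µg/mL, a spurious 20% excess, with retention times also about 20% longer. Batch B should be run at 1.2 mL/min or against standards injected at 1.0 mL/min. Existing batch B areas can be approximately corrected by multiplying them by 1.0/1.2 before conversion.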